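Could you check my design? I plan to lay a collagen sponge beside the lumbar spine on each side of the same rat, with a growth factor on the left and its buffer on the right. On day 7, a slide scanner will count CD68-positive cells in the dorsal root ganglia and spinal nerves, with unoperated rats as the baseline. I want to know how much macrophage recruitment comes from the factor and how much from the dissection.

Your paired design addresses what the factor adds locally, but the right side cannot measure the dissection. In rats, a collagen sponge holding only buffer can raise ganglion and nerve macrophages above the surgical level by day 7, perhaps by drawing in cells to resorb the collagen. Both of your sides receive a sponge, while your baseline rats have neither sponge nor wound.

Add about five rats with the same bilateral exposure and nothing implanted. Add about five more with buffer sponges on both sides, so that no factor is present in this comparison. Collect everything on day 7, code the slides, and scan evenly spaced sections with the same settings. Calculate CD68-positive cells per tissue area for each rat, keeping ganglion and nerve separate.

Buffer sponge minus empty exposure estimates the implant's contribution. Empty exposure minus unoperated estimates the dissection's. An ATF-3 injury stain offers no shortcut, since it rises similarly at 24 hours with or without a sponge. Book the extra rats into the same surgical sessions.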